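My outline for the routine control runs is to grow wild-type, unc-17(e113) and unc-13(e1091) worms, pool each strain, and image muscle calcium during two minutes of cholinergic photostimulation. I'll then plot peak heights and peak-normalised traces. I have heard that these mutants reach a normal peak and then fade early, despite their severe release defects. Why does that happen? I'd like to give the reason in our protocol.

The pattern is real, but its cause is unsettled, and the protocol should say so.

The peak might be preserved by increased muscle excitability, which does occur in *unc-13* mutants. Alternatively, continuous illumination may let the remaining release build up to a normal response. The fade could reflect *unc-17* running out of filled vesicles. In either strain, it could also reflect muscle adaptation, or an earlier peak that shifts the curve. Your traces alone won't decide among these.

The measurement is useful regardless. Keep all 120 seconds and both plots, since peaks alone would pass both mutants. Subtract the blue-light offset before calculating ΔF(t)/ΔF(peak).

I would add a second wild-type pool and run three replicates, to establish that the fade exceeds normal scatter. Add a dimmer light setting too, as peaks that separate only there would suggest that strong stimulation hides the defect. Mention that *unc-18(e234)* has faulty priming without the early fade.

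Go ahead with those additions, and list the mechanisms as possibilities.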